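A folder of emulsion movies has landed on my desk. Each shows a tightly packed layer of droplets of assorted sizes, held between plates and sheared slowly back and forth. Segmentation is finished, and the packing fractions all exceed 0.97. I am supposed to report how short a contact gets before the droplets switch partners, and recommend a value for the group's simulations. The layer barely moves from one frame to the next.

My first instinct is to multiply shear rate, frame interval and droplet size, and answer that nearly no flat contact remains. That assumes each contact moves as slowly as the whole layer. In fact, even non-adhesive contacts can give way suddenly with about one junction width still flat. I will use that as my opening estimate, although it is only an order of magnitude from one emulsion system.

To check it, I will trace flat length, junction width and junction center separation through many switches, marking where the fast collapse starts. Changing frame rate and shear rate will show whether that mark is robust.

The simulations need the center separation, ℓ = α√((1−φ)/ρ), with ρ droplets per area and packing φ measured at the equator in each movie. Touching junctions imply α ≈ 2.0, which would probably postpone yielding. I will scan values from there to beyond double that, matching our size spread and strain amplitude in quasistatic runs, and compare simulated with measured yield elongation. Once ℓ√ρ passes about 0.3, I will trust only the images.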